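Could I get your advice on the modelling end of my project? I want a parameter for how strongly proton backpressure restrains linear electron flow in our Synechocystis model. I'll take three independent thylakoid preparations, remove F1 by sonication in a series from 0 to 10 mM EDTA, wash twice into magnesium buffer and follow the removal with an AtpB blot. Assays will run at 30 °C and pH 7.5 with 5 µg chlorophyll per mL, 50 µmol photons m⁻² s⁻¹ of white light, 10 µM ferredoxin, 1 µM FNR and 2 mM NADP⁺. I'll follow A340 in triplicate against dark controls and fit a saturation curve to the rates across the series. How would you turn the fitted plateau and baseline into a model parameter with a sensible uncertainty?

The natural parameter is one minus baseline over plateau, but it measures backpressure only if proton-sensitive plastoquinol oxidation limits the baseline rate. The plateau must also be the rate those same membranes would reach without a gradient. Does equal chlorophyll guarantee equal capacity at both ends of the series? It need not, because phycobilisomes harvest light without containing any chlorophyll. Like F1, they are attached peripherally, so increasing EDTA might remove them too, unseen on your blot. At 50 µmol photons m⁻² s⁻¹ that would probably depress the stripped rates, and even a tight fit would then give too small a parameter.

Use a chemical uncoupler so that each sample serves as its own reference. Record the rate of your zero-EDTA membranes, add enough gramicidin for full stimulation, and calculate one minus the first rate over the second. Report the mean of the three preparations with a 95% interval of ±4.3 standard errors, averaging technical triplicates first. Enter this in place of the fitted ratio, as the restraint at this irradiance with ATP synthase idle, since your assay contains no ADP.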